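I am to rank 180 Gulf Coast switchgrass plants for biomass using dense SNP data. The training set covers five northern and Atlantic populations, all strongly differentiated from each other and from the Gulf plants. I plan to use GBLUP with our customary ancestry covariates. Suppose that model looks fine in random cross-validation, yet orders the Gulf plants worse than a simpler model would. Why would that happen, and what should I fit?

This is a known behaviour of GBLUP in strongly structured switchgrass. When the target population is missing from training, a fixed population factor typically takes about 0.05 off within-population accuracy, sometimes 0.2. Fixed principal components (PCs) usually matter little but occasionally take off 0.4. Random folds put every population in training, where the models nearly tie, so I would get no warning.

The explanations are untested. PC slopes might extrapolate badly, and a factor might discard information about allele effects. Or the simpler model might just order ancestry subgroups better, which would hardly help me within one family.

My starting model will have an intercept as its only fixed effect, which sacrifices at most about 0.02 in material like this. Results differ between labs, so I also need my own check.

1. I will adjust biomass for design effects while retaining genetic differences among populations. Centring each population would act much like fitting the factor.
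2. I will build one genomic relationship matrix covering the training and Gulf plants.
3. I will withhold each of the five phenotyped populations in turn and predict the same plants with the intercept alone, with a population factor, and with four PCs computed from all genotypes.
4. I will correlate predictions with phenotypes inside each withheld population, or inside families if we select there, and bootstrap the paired differences between models.
5. I will read the worst loss as well as the mean. This can reveal harm, though it cannot tell me the cause.

A tie will not clear the covariates, because one population can escape while another suffers. Wide intervals or accuracies all near zero leave the comparison open, and Gulf accuracy could be poor under any model. Unless a structure model wins consistently, I will rank the Gulf plants on their intercept-only predicted genetic values.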